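Dear student,

How can a drug lose one of its two working arms and be no weaker? Some drugs destroy a protein by recruiting either of two enzymes. A stereoisomer that recruits just one can match the original, probably because it builds up more inside cells. Testing cells that lack each enzyme reveals who does the work. Whenever routes converge, the final yield cannot tell you which was taken.

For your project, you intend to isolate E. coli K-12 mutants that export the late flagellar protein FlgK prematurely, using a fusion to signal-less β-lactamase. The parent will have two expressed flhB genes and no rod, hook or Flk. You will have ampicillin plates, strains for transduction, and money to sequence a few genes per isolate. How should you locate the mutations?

Your second flhB disables one arm of the selection by concealing recessive mutants. Resistance, like destruction of the drug's target, can continue through whatever else is available. If you go straight to sequencing switch regulators, you may spend the budget and find nothing. Since your isolates may each use a different route, make the knockout in every one.

The candidates come from Salmonella with a FlgM fusion, so treat them as leads. There, once flhB mutants are masked, roughly half the survivors can be secY (prl) mutants, in which Sec exports the reporter just as it is. Flagellar survivors can have partly defective pores, which probably detain FliK long enough for it to cause switching with no rod or hook to measure.

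Transduce a fliP deletion into each isolate first. For those still resistant, sequence secY and check that the reporter hasn't acquired a signal peptide. For those made sensitive, sequence the original isolate's fliQ, followed by fliP and fliR.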